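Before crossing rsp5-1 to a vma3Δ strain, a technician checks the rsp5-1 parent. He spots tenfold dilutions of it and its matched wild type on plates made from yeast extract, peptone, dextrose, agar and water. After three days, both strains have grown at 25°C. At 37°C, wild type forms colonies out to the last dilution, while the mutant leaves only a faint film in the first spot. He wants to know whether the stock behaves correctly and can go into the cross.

The growth in a spot depends on how many live cells were deposited and how well that genotype divides on that medium at that temperature. To attribute a missing spot to temperature sensitivity, account for each of these in turn.

The medium matters when it is YEPD buffered to pH 5, the usual choice for vma strains. On that medium, rsp5-1 and glc7-12 single mutants grow at 37°C, and the severe defect appears when a vma deletion is added. These plates contain only the ordinary YEPD ingredients, with no buffer. The usual temperature sensitivity is therefore expected, and the standard reading applies.

1. Check the inoculum. The mutant grew at 25°C from the same dilutions, so live cells were deposited.
2. Check the warm plate. Wild type grew to the last dilution at 37°C, so the medium and incubator support growth.
3. Compare the strains at each temperature. Where colonies can be counted, calculate colony-forming units per mL as the count multiplied by the dilution factor, divided by the spotted volume in mL. Divide each strain's value at 37°C by its value at 25°C. A tolerant strain gives a ratio near one, and a tight conditional mutant gives a ratio far below one. If no colonies form, report an upper limit.
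4. Interpret the film. A dense spot can leave a haze from the deposited cells and a few divisions before arrest, so this does not count as sustained growth.
5. Draw the conclusion. Only the mutant fails, and it fails only at 37°C, which is the expected behavior of rsp5-1.

The technician can record the stock as temperature sensitive and proceed with the cross. He should take cells from the 25°C plate and germinate the resulting spores at 25°C.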